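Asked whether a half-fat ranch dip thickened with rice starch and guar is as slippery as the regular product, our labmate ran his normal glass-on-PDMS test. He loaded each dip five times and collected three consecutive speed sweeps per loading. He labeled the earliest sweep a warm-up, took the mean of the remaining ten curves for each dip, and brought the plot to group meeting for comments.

The warm-up may contain the very difference he is seeking. Each pass works the dip further, and a thickened, reduced-fat dip can shed friction so quickly that it resembles the regular one by the second pass. His ten curves also mix two states of the material.

He should recover the omitted data and compute three means per dip at every speed, each from five curves sharing a sweep number. Comparing first sweeps shows how the nearly intact dips differ, while the later pairs show whether that difference survives shearing.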